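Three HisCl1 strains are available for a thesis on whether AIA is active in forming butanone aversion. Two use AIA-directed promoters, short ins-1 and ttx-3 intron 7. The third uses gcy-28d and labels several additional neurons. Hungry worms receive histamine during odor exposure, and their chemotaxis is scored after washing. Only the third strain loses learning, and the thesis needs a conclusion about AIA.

Suppose learning succeeds whenever AIA or some partner remains active. Silencing AIA alone then changes nothing, so choosing by specificity yields a false negative. Silencing both blocks learning, and releasing AIA alone restores it.

That last prediction supplies the test. Keep the gcy-28d strain and express sense and antisense HisCl1 RNA from the long ins-1 promoter. Check the knockdown's reach by targeting GFP likewise, remembering that faint ASI expression is hard to judge. Recovery on histamine implicates a circuit containing AIA. It does not prove redundancy, since the narrow drivers might simply silence less effectively.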